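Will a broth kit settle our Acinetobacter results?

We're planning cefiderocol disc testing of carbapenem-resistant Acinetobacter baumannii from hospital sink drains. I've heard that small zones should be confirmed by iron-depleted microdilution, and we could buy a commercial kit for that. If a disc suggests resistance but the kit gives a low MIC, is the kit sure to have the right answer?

No, it isn't certain. In NDM- and VIM-producing Enterobacterales, discs can show resistance that a commercial kit does not confirm, but the kit may be reading low. That pattern is a reason to check your Acinetobacter, without telling you what you will find.

Run the kit on 20–30 isolates with small zones, including clearly small ones as well as borderline ones. If nearly all agree with the discs, validate on more before trusting zones. If several give low MICs, keep confirming and send a few for reference iron-depleted microdilution. Keep the kit if those results support it, and otherwise use the reference method.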